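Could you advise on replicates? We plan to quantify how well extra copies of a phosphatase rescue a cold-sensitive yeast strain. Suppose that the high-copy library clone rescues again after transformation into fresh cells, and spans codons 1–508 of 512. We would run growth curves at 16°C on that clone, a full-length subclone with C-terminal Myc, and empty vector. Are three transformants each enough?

A chance chromosomal suppressor is the usual fear, but rescue in fresh cells disposes of that. My concern is that every version you measure has something attached. Attachments can change what a molecule sticks to, and replicates faithfully repeat the change. A capture tag built into an RNA-binding probe, for example, can pull down enough unrelated RNA to hide the real target, probably by binding RNA itself.

Your library protein runs on into vector sequence, and your subclone ends in Myc. Either ending might confer rescue, so you could measure very precisely an effect that normal phosphatase lacks.

A tag can reproduce suppression caused by a vector junction, falsely confirming a dosage effect. Before adding replicates, sequence both junctions and translate to the first stop. Clone the complete, untagged gene into the same vector with its native promoter and 3′ UTR, and run three transformants alongside the others as a pilot. If it rescues comparably, use its variability to size the full experiment.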